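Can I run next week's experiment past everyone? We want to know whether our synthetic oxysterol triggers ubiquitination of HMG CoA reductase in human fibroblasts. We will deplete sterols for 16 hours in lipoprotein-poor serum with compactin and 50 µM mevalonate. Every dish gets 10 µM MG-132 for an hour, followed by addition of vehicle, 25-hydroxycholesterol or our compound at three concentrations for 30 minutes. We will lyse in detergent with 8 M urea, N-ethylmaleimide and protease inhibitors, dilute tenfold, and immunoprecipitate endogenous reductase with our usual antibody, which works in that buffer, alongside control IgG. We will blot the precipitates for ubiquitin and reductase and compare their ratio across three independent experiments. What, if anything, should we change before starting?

Let us follow the reductase through your experiment. Sterol depletion with compactin builds up the protein, giving you plenty to precipitate. An active oxysterol should then promote its binding to Insig and its ubiquitination within minutes, while MG-132 preserves the modified protein. Thirty minutes suits that process, so the design looks ready to run.

If it nevertheless gave the wrong answer, the likeliest route would be a false negative from cells unable to respond. Proteasome inhibition can drain free ubiquitin, and prolonged sterol depletion lowers Insig-1 stability. However, ninety minutes of MG-132 in total is a modest exposure, and depleted cells keep making Insig-1, which the inhibitor also protects. More decisively, 25-hydroxycholesterol faces the same conditions. If the cells could not respond, that control would fail too, and you would not wrongly call your compound inactive.

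Is 50 µM mevalonate too little? More would supply the nonsterol isoprenoid that speeds degradation, but that mainly assists steps after ubiquitination. You are measuring the earlier event, so I see no reason to raise it.

A false positive could arise if the ubiquitin smear belonged to a protein bound to reductase. Lysis in 8 M urea should separate such partners, and control IgG will reveal nonspecific sticking. Urea and N-ethylmaleimide together should also prevent enzymes from removing the chains after lysis. Residual urea might trouble an untested antibody, but yours works in that buffer.

Finally, could unequal recovery imitate an effect? Blotting the same precipitates for reductase accounts for that, and the short treatment with degradation blocked should keep its abundance similar anyway. Because vehicle dishes also receive MG-132, any background accumulation of ubiquitin is represented in your baseline. Three concentrations and three independent experiments will show whether an increase is consistent.

I would run it next week without changes. I cannot predict whether your oxysterol is active, but I am confident that this design tests it fairly, and the controls you already have should expose the plausible failures.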